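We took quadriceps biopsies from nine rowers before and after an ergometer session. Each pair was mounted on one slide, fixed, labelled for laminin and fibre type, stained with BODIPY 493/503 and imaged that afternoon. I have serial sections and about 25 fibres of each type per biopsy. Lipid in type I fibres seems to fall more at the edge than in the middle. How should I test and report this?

A rushed verdict would dismiss your larger edge loss as a staining artefact and send you back to cut more tissue. That worry belongs to Oil Red O, which skews signal towards the periphery and can leave central depletion undetected. You stained with BODIPY, so that source of distortion is absent. Go ahead with the ordinary regional analysis on the images you have.

1. Confirm that acquisition settings matched within each pair, and note the excitation wavelength and emission window for your methods section. Same-day imaging means that declining droplet counts during storage are of little concern.
2. Trace each fibre along its laminin border and assign its type.
3. Divide it into a 2 µm outer band and a centre, then repeat with a 5 µm band. The thinner band may lie closer to the true subsarcolemmal pool.
4. Threshold all images uniformly and calculate lipid content as 100 × stained area / region area. Extract droplet density and size too, so you can tell fewer droplets from smaller ones.
5. Average by rower, time, region and fibre type. Your 25 fibres exceed the usual starting minimum of 13, and repeated subsampling will show whether the means are stable.
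6. Match fibres across your serial sections and calculate 100 × SD / mean. This coefficient of variation is typically around 6%, and the change you report should be larger than yours.
7. Fit a repeated-measures model and test the region-by-time interaction, counting nine rowers as your sample. Give percentage losses alongside absolute ones, since the regions may start at different levels.

If the interaction holds and the proportional loss is larger at the edge, report greater peripheral depletion in type I fibres, with its confidence interval. Name the dye and band width, since no fluorescent stain is proven free of bias.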